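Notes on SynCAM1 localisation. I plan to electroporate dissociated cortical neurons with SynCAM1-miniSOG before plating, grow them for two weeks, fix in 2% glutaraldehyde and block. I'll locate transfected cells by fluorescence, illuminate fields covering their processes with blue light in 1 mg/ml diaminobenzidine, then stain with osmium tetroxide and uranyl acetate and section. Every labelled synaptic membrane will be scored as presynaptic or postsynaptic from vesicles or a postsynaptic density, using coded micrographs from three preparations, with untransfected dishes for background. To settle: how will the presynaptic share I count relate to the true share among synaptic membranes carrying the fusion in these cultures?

What I actually count is osmium-stained polymer, deposited close to wherever illuminated miniSOG makes singlet oxygen. That chemistry should work equally well in a bouton and a spine, and vesicles or a postsynaptic density tell me the side independently of the label.

Could I get an apparently presynaptic result because postsynaptic neurons are harder to transfect or find? That would require the cells supplying axons and those supplying dendrites to be different populations, sampled very unequally. Here they are the same dissociated cortical neurons, electroporated before any synapses formed, and each grows both an axon and dendrites. Any preference for a neuronal subtype also defines which membranes carry the fusion, which is the population I am asking about. Field choice could matter if I imaged only distant axons or only cell bodies, but fields covering the processes should include both compartments. If the fusion were not presynaptically enriched, I would see labelled dendritic membranes facing unlabelled boutons, and nothing in the procedure hides them.

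Could something else imitate or mask the label? A postsynaptic density is already dark after osmium and uranyl acetate, so a very faint deposit there might be missed, or a normal density overcalled. To move the share much, many synapses would need to lie near that threshold. Cells bright enough to locate by miniSOG's modest fluorescence should generally give a distinct deposit, and the untransfected dishes show me the native density and any endogenous photo-oxidation. Polymer forms locally in glutaraldehyde-fixed material, so I would expect at most occasional ambiguity across the cleft.

I expect the counted presynaptic share to approximate the true share among synaptic membranes carrying the fusion, with no substantial built-in bias towards the presynaptic side. A strong presynaptic majority would therefore reflect where SynCAM1-miniSOG sits in these cultures.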